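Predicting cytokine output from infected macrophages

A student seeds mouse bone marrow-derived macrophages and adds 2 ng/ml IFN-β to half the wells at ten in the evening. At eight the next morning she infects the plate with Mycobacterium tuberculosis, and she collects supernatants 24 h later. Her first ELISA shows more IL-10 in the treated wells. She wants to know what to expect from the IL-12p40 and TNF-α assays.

She should expect more IL-12p40 and a smaller rise in TNF-α, because her cells received IFN-β ten hours before the bacteria.

Since IL-10 inhibits IL-12, it is tempting to predict a fall. Both cytokines do fall when IFN-β arrives 0–2 h before infection, but a lead of 8–12 h reverses the effect. IL-10 rises on either schedule, so it cannot reveal the direction. Early exposure may prime the cells, although that mechanism is unproven.

The evidence for reversal is narrow, so check it directly:

1. Add IFN-β 12, 8, 4, 2 and 0 h before infection, keeping any washout consistent.
2. Infect all wells together and harvest them together.
3. Divide each treated concentration by that of matched, untreated infected wells.
4. Confirm that the 0 h ratio is below one, and use independent experiments to locate where the ratio crosses one.

Receptor deletion needs its own prediction. Without added IFN-γ, macrophages lacking the type I IFN receptor make less IL-12p40 and TNF-α, even though they also make less IL-10.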